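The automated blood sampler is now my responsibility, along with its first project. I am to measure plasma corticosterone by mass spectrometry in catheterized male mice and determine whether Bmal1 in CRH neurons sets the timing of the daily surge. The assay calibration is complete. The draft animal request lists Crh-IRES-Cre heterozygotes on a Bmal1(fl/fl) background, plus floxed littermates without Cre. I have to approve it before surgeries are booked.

Precise sampling will not help me if the neurons still have their clock. With this driver and floxed allele, heterozygous Cre can leave paraventricular CRH neurons BMAL1-positive and the daily surge unchanged. I would get a convincing negative result from a failed deletion.

I am therefore changing the request to Crh(Cre/Cre); Bmal1(fl/fl). Mating two of the listed heterozygotes gives that genotype in one pup out of four, or one in eight counting only males. Identifying them requires PCR for the unmodified Crh allele as well as the knock-in.

The usual objection is that two insertions might disturb CRH function. I will test that directly by catheterizing Crh(Cre/Cre); Bmal1(+/+) males too, and abandon the homozygous design if their profiles are abnormal.

I cannot assume the dosage effect holds here, given the slim evidence and conflicting experience elsewhere. Before surgery, I will co-stain CRH and BMAL1 in spare one-copy and two-copy floxed mice. Then I will sample in constant darkness and score each animal's peak separately. Any effect could also involve CRH cells outside the paraventricular nucleus.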